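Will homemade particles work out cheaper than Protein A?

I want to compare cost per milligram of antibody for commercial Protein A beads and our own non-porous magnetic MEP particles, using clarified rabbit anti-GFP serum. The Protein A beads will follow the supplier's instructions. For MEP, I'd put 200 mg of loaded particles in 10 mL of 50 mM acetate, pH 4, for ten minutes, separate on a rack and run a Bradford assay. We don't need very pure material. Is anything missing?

Your eluent could make MEP look several times dearer than it need be. With particles at 20 mg/mL, one treatment with 50 mM acetate typically releases below a fifth of the bound antibody, while 0.5 M releases some three-quarters. You give up purity, from better than 90% to about 75%. Results depend on the lab, so establish yours before doing the sums.

First, bind from 10% (v/v) serum in 50 mM Tris-HCl, pH 8, using about 25 mg/mL particles, or 8 mL for your 200 mg. Extra salt lowers binding, so omit it. After ten minutes at room temperature, rinse once in the Tris buffer for 30 seconds.

Next, prepare 0.5 M acetate by combining sodium acetate at roughly 0.08 M with acetic acid at 0.42 M and adjusting to pH 4. Divide a loaded batch in two. Shake one half in 5 mL of this and the other in 5 mL of 50 mM, for ten minutes each.

Then determine the pH, purity and antibody content of both eluates. Replace Bradford with a rabbit IgG assay for all yields, including Protein A. Strong acetate brings off more albumin, which Bradford would price as antibody.

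If weak buffer performs well, cost that version. If it performs poorly, move to 0.5 M, or try titrating the weak slurry if it is well above pH 4. Simply making the 50 mM buffer at pH 3.5 is unlikely to help, though the evidence for that is only practical experience. Should both strengths fail, thin the slurry and disperse it fully.

For the costing run with 0.5 M, elute 200 mg twice, in 10 mL each time, which raises release to around 90% without changing purity. Finally, divide each method's materials and labour per run by the IgG it delivers, and pick the cheaper one that is pure enough for your work.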